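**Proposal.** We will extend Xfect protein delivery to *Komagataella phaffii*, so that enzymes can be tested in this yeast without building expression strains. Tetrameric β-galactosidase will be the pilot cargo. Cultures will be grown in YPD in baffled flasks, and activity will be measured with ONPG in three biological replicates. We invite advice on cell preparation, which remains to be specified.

**Review.** This pairs a very large cargo with a thickly enclosed cell, a combination that encourages people to declare the enclosure impassable before testing it. Once its removal is built into a method, the results can no longer reveal whether it was needed.

You could thus commit the whole project to fragile spheroplasts unnecessarily. In *Saccharomyces cerevisiae* and *Candida utilis*, Xfect delivers this same enzyme about as well with the wall present as absent. Because the mechanism is unknown, I can only suspect that your species behaves likewise.

I would begin with intact cells and optimize buffer and growth phase. Compare PBS against salt-free 10 mM MES, pH 6.0, at early and mid-log. In *C. utilis*, early-log cells in MES give between two and three times the standard PBS activity. Start with about 4 × 10⁷ cells/mL, 4–5 µg of enzyme and an hour's exposure. Include protein without peptide, and trypsinize before lysis to remove surface enzyme. Run one osmotically matched comparison with spheroplasts, and unless they clearly do better, leave the wall on for the rest of the project.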